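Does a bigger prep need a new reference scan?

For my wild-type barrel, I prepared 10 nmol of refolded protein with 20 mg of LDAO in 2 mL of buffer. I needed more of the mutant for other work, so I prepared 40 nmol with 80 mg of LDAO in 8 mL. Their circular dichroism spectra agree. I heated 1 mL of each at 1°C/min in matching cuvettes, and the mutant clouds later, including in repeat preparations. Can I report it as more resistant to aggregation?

A quick verdict of "four times the detergent, so the shift is an artifact" would throw away a valid result. It confuses amounts with concentrations.

That worry belongs to cases where protein and detergent both become more concentrated. There, the midpoint can move upward despite an unchanged ratio, since the gain from detergent appears to exceed the loss from protein, even with abundant spare micelles. Had you put the larger amounts into the original 2 mL, you could not have credited the mutation.

Your volume also went up fourfold, however. Both 10 nmol in 2 mL and 40 nmol in 8 mL are 5 µM, and both preparations contain 10 mg/mL LDAO, or 1%. You also heated equal volumes at the same speed, so batch size calls for no new reference or concentration series.

Go ahead with your normal analysis. Subtract the blanks, fit the transitions, and give the midpoint difference with its spread across preparations. Report that the mutant is more resistant to thermal aggregation at 5 µM protein, 1% LDAO and 1°C/min.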